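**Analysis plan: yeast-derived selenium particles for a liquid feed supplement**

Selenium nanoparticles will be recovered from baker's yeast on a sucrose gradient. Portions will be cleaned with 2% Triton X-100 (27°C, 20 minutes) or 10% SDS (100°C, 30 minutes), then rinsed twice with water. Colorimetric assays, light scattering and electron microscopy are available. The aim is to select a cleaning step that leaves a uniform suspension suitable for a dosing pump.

The amount of coating a detergent removes need not predict how much it aggregates particles. Selenium particles from bacteria keep more cap in mild Triton than in boiling SDS, yet can end up more aggregated. Laboratories also disagree about SDS, which can leave diameter essentially unchanged or raise it progressively with cap loss, even within a strain, for reasons not understood. Since our organism and purification differ, we will determine both outcomes directly.

**Controls.** Every batch will supply an untreated reference and a water-only portion, pelleted and rinsed exactly like the detergent portions.

**Aggregation.** We will record hydrodynamic diameter, polydispersity and zeta potential in water, and confirm clusters across several micrograph fields.

**Composition.** After 20 minutes at 16,000 g, pellets will be resuspended in water and assayed for protein, carbohydrate and lipid per milligram of dry particles. These values will be reported as a separate endpoint.

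**Decision.** Growth in the water-only portion will prompt us to revise pelleting and resuspension first, then repeat the comparison. We will adopt a detergent only if it worsens none of the three scattering measures relative to that control.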